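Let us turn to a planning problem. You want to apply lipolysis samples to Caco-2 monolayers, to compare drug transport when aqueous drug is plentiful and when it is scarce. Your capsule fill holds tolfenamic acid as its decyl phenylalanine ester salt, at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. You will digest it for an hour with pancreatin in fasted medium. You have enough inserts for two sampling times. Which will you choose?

With this fill, aqueous drug falls sharply in the first minutes of digestion and has mostly recovered after an hour. In between, drug sits in a dense oil and some precipitate. So if you pick the beginning and the end, you may hand your cells two high concentrations and learn very little about the low one.

Your first pair to try is just before enzyme and about 5 minutes after it. That pair is not guaranteed to span the range, so check it before you spend any inserts.

Run the digestion in replicate, at pH 6.5 and 37 °C, and take a pre-enzyme sample followed by samples at 5, 15 and 60 minutes. Block the lipase the moment each comes out. Spin them all the same way, say 9,800 g for 15 minutes at 37 °C. Watch for the oil just above the pellet, because picking it up will make your low sample look high. Now correct for dilution and look for an early value clearly under both ends.

If 5 minutes is lowest, keep it. If 15 is lower, give your cells that one instead.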